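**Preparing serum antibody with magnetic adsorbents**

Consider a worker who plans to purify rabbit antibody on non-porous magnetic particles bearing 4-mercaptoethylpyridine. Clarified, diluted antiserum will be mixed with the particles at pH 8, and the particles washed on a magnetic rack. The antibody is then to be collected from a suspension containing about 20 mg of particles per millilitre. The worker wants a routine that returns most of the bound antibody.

The customary eluent is 50 mM acetate at pH 4, but in a suspension this concentrated it recovers below 20% of the bound antibody in one step. Practical experience, though informal, is that neither pH 3.5 acetate of the same strength nor 100 mM citrate at pH 3–3.5 does better.

Acetate strength makes the large difference. At 0.5 M, a single step recovers about 75%. More albumin also comes off, so contaminants rise from under a tenth of the protein to about a quarter. Weak buffer therefore remains the choice when purity comes first.

Prepare the stronger eluent with approximately 0.08 M sodium acetate and 0.42 M acetic acid, adjusted to pH 4. Avoid 1 M, at which elution adds no purification.

Findings are mixed across laboratories, so begin by treating identical aliquots with each strength at the working particle concentration. Determine antibody by a specific assay, together with purity and eluate pH. Where 50 mM is insufficient, shake the particles in 0.5 M acetate at 20 mg/mL for ten minutes, collect the liquid, and repeat to reach about 90% release.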